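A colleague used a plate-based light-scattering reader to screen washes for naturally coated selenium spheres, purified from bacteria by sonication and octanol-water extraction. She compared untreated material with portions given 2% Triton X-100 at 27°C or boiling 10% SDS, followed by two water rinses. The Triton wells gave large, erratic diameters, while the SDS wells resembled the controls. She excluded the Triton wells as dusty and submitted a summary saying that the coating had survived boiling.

Restore the excluded wells, and test clustering and coating loss with separate measurements. Large, erratic readings are plausible after Triton, which can aggregate these particles more than boiling SDS despite removing less of their lipid-rich cap. Meanwhile, SDS can take away most of the protein with no clear shift in diameter, so the plate cannot show that the coating survived.

Repeat the screen on three independent preparations, with triplicate wells and identically rinsed controls. Report polydispersity beside every diameter. Where it is high, distrust the size, and examine several electron microscope fields to distinguish selenium clusters from dust. Measure zeta potential in water as well.

Next, pellet matching portions and assay their lipid, protein and carbohydrate, analyzing the supernatant separately. Divide each amount by dry particle mass and report removal as 1 − treated/untreated.

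Experience across laboratories is mixed, so verify both detergents on this material. In particular, include SDS portions boiled for 0, 10 and 30 minutes. Size sometimes rises stepwise with cap loss, and nobody knows why this varies even within a strain.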